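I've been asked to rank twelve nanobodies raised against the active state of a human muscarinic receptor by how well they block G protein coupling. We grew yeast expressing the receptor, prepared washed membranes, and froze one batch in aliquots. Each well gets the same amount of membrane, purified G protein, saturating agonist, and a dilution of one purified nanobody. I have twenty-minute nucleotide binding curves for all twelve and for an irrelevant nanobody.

I'll subtract background, normalize to the irrelevant nanobody, and rank by the concentration that halves the agonist response. Would a good binder ever raise the signal? In living yeast it can, because a nanobody coexpressed for hours can apparently escort enough extra receptor to the surface to outweigh its competition with G protein. But mine were added to washed membranes from one batch. Nothing is being made or trafficked, so receptor number is fixed across wells. Lower signal means less coupling per receptor, and the ordinary inhibition ranking stands.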